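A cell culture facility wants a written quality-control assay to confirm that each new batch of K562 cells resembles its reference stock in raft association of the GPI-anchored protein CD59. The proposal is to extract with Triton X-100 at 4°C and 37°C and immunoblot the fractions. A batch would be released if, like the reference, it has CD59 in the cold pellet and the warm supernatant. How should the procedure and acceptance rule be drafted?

Begin with what makes a band. Let f(T) be the fraction of CD59 left insoluble after extraction at temperature T. With equal proportions loaded, the pellet signal P is proportional to f and the soluble signal S to 1 − f, so R = P/S = f/(1 − f).

The proposed rule demands only that f be near one at 4°C and near zero at 37°C. A batch whose CD59 dissolves around 12°C would satisfy it, and so would one whose CD59 holds until 30°C. Real samples can differ in this hidden way: acylated reporters in wild-type and LpBBS2 mutant Lotmaria passim share both endpoints, although at 20°C they are mainly insoluble in wild type and soluble in the mutant. Whether K562 batches vary like this is something the assay must be able to find out. It therefore needs a point where f is falling, which gives the following procedure.

1. Wash reference and test cells, and equilibrate 1% Triton X-100 in PBS at 4°C, 20°C and 37°C.

2. For initial development, suspend cells at 10⁷/mL in 150 µL and incubate side by side for 10 minutes at each temperature.

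3. Centrifuge for 5 minutes at 1,000 × g, save the supernatant, and bring the pellet back to 150 µL.

4. Clarify the supernatant for 10 minutes at 17,000 × g, at the temperature of extraction.

5. Blot equal volumes and calculate R from unsaturated bands. Verify lysis in every batch with cytosolic GFP or a native cytosolic marker, which should always be soluble.

6. Treat 20°C as provisional during development. Reduce it if CD59 is already dissolved in both samples, and increase it if neither has begun to release CD59.

7. Write the chosen temperature into the procedure, and set acceptance limits from the variation in R among independent reference cultures.

Title the assay "CD59 detergent resistance," since that is what R measures. Release a batch only when it passes both endpoints and its replicate ratios at the middle temperature fall within those limits.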